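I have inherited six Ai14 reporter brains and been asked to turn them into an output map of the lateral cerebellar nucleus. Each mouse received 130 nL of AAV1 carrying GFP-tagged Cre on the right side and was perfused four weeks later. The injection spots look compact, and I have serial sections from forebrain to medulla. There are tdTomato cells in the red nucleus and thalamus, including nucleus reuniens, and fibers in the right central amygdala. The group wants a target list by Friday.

These cells turn red whenever a little Cre reaches them, by direct infection or across a synapse from any infected neuron. So I need to know which neurons were infected, and a compact spot cannot tell me. Fluid follows white matter, and the superior cerebellar peduncle runs through the parabrachial nucleus, which projects to reuniens and the amygdala. Agreement among six brains is no protection, since all six could share the leak.

My main job is to follow the peduncle rostrally and examine the whole right parabrachial nucleus, including its external lateral part. I will also check the neighboring cerebellar, vestibular and cochlear nuclei.

Red parabrachial cells alone settle nothing, because the cerebellum projects there too. I will image their nuclear GFP, the injection core and ventrolateral thalamus at identical settings. Roughly, core-like brightness suggests direct infection, while faint, thalamus-like signal suggests synaptic transfer.

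Next I will score reuniens cells, ipsilateral central and basomedial amygdala fibers and, as a weaker sign, suprachiasmatic cells. Brains with substantial parabrachial infection or robust labeling of those pathways are out. For the rest, I will record trace infection and see whether each surprise varies with it.

Then I will compare every target with conventional tracing. Contralateral red nucleus, superior colliculus, zona incerta, and motor and intralaminar thalamus should dominate. Regions with known parabrachial input but no established lateral nucleus input stay "unresolved, possibly leakage" until confirmed, for instance retrogradely. Stray cortical or striatal somata could reflect two synaptic crossings, and area postrema cells could reflect blood-borne virus.

The peduncular route is inferred from limited, qualitative evidence, with no validated cutoff or safe volume, so I must explain each exclusion. Leakage would not disprove a projection. For new mice, I will suggest smaller, more dorsal injections, accepting that we may miss real targets.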